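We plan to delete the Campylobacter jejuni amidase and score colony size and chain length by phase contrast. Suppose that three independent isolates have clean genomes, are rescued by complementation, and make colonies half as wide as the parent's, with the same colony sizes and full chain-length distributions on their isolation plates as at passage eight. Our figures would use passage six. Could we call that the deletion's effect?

You would be judging a defect in cells that have lived with it for many generations. Such cells can recover without detectable genetic change, and a Campylobacter amidase mutant can lose much of its slow growth and chaining within five passages. Neither sequencing nor complementation excludes that.

For recovery to distort your figures, however, the later cultures must differ from the fresh ones. In the outcome you describe, independent isolates are unchanged from their first plates to beyond your working passage, even in their longest chains.

So yes, use passage six for those two traits. Report the colony sizes and chain-length distributions against the parent as the deletion's phenotype, give the passage number, and mention that the fresh isolates agree.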